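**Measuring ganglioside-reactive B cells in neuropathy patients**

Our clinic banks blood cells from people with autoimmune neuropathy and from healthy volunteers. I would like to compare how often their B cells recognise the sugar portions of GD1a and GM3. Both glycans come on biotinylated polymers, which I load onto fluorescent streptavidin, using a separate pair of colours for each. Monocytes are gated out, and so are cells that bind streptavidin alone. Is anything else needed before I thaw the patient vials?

**Best answer**

Block Siglecs before staining, and count only cells with exactly one glycan's two colours. Both glycans carry terminal α2,3-linked sialic acid, so B cells may bind them through Siglecs and pass all your gates without having a matching antibody.

Try unlabelled anti-Siglec-9 at 10 µg/mL first. That choice rests on limited evidence with streptococcal capsules, and your glycans may engage other Siglecs, so test blockers afresh on split samples. Look for fewer cells binding both glycans while single-glycan populations hold steady. Report remaining dual binders separately, because they may be genuine.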